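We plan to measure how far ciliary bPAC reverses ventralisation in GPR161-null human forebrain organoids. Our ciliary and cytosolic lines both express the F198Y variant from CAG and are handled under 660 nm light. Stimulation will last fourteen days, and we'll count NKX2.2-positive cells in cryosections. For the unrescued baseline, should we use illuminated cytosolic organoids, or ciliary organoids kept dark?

Most people would worry about switching on the dark cultures while feeding them, but your red working light takes care of that.

I'm more concerned that one baseline contains a heavily expressed, active protein that you are trusting to do nothing. Components supplied far above their normal level tend to lose selectivity, plausibly by outrunning whatever restrains them. In bacterial sensors, for instance, too much activator turns on the reporter without any inducer, so the "off" culture is already partly on.

Your illuminated cytosolic line would likewise be partly rescued already. Two weeks of cAMP production may defeat the cell's compartments, although that explanation hasn't been tested. Measured against this baseline, a real ciliary rescue would look small or absent.

Sustained cAMP counters the ventralisation of these mutants from either location, and so does forskolin. Use the dark ciliary organoids as your baseline, comparing them with the parental mutant to reveal any residual dark activity. Include illuminated cultures without bPAC too. Regard the illuminated cytosolic line as a second dorsalising treatment, with its own dark siblings, until specificity is demonstrated under your exact regime. For each line, report the ventral fraction in darkness minus that in light.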